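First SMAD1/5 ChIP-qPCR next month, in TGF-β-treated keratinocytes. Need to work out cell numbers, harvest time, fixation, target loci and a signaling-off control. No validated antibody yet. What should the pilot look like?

I'd use the pilot to choose an antibody. Compare two or three with published ChIP data, including total SMAD1 and phospho-SMAD1/5, against IgG. Allow about 5 million cells and 2 to 5 µg of antibody per IP, saving 2% as input.

Starve subconfluent cells overnight, then run three conditions: TGF-β1 at 2 to 5 ng/ml, BMP4 at 20 ng/ml as the positive control, and TGF-β1 with signaling off. For that, pretreat for an hour with 10 µM SB-431542 plus 200 nM LDN-193189, which also removes basal BMP signaling. Keep both drugs, since LDN-193189 alone can leave some TGF-β-induced phospho-SMAD1/5. Harvest at 45 to 60 minutes because the TGF-β response is transient, confirming the peak and the inhibition by western beforehand.

Fix in 1% formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine and shear to 200 to 500 bp. Keratinocytes can be stubborn, so optimize sonication on spare cells now, and include phosphatase inhibitors.

Target the BMP-responsive enhancers of ID1 and ID3, with a gene desert as the negative. Look for roughly fivefold enrichment over that region, falling with inhibitors.

If only BMP4 works, the antibody is fine, so double the cells and add 2 mM DSG for 30 minutes before formaldehyde. If nothing works, use an H3K4me3 IP at the GAPDH promoter to check the chromatin before replacing antibodies.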